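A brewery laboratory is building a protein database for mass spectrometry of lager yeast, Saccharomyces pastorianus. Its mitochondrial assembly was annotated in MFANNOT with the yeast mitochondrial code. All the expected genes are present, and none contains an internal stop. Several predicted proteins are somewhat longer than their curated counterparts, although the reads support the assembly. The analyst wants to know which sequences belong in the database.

**Likely cause.** Under table 3, MFANNOT allows genes to open at AUA. This triplet occurs often in the AT-rich DNA ahead of yeast mitochondrial genes, but it has not been established as an initiator. Flanking DNA is thereby counted as coding sequence. Because the addition is in frame, routine completeness checks pass.

**Diagnosis.** Align the long proteins with curated homologs. Look for an overhang that starts at an AUA codon and precedes the conserved methionine. A few to a few dozen extra residues would be plausible, although that range is only estimated from base composition.

**Remedy.**

1. Rerun MFANNOT with `-g 4` and adopt those coordinates. No new stops will appear, since both tables have the same stop codons and assign UGA to tryptophan.
2. Select the translation code independently. Lager yeast takes table 3. For an unfamiliar brewery isolate, infer the code with Codetta or from conserved alignment positions.
3. Extract and splice the exons at the new coordinates, then translate them with table 3. Do not load the rerun's own protein file into the database. It puts leucine in place of threonine at CUN and isoleucine in place of methionine at AUA, which gives wrong peptide masses.
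4. Set the translation table to 3 in exported records.
5. Apply the same curation to any published entries that you add.

**Verification.** Each core gene should now open with AUG and agree reasonably with its homologs in N-terminus and length. Compare old and new start positions to measure the extensions in your own genome.

**If problems remain.** Examine introns, truncations and readthroughs manually, as switching tables will not fix them. Programs other than MFANNOT may allow alternative starts even under table 4. Retain an alternative start if direct evidence, such as a securely identified N-terminal peptide, supports it.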